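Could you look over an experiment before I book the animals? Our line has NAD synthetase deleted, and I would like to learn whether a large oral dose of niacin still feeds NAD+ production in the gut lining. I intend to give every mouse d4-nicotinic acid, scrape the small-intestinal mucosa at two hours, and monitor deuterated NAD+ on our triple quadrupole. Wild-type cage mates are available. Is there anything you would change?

The essential changes are to add vehicle controls and to measure ordinary NAD+ as well. BST1 can remove the tagged base from nicotinic acid riboside (NAR) and attach endogenous nicotinamide. That yields nicotinamide riboside (NR), which bypasses your deletion and produces NAD+ that your current acquisition would never record.

1. Split both genotypes into vehicle and tracer groups, and weigh every scraping.
2. Acquire NAD+ transitions covering M+0 to M+4. Include the isotopologues of NAR, NR and nicotinamide.
3. Correct for natural isotopes and calibrate to pmol/mg.
4. For each genotype, estimate the tracer-minus-vehicle difference and its confidence interval for total, unlabeled and labeled NAD+.
5. Let the total decide whether niacin enlarged the pool, even if no deuterium arrives.
6. Then assign the route. Wild types should gain mostly M+3, which verifies your tracer. An M+0 gain in knockouts points to exchange if labeled NAR and unlabeled NR also climb. Otherwise, reduced breakdown remains plausible.

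Evidence for this bypass is limited and its timing is poorly mapped, so pilot your two-hour harvest. Attributing it to BST1 would require losing the gain in a double knockout.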